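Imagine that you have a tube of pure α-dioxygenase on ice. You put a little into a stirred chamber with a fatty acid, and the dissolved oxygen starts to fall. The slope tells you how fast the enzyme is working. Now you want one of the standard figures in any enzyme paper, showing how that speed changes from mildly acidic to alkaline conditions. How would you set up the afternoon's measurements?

Give each stretch of the pH scale its own buffer, chosen to suit this enzyme family. Start with acetate at six, Tris–HCl from seven to nine, and glycine–NaOH from nine to ten, all at 0.1 molar.

Why not use one universal cocktail and keep everything constant? Because phosphate and certain sulfonate buffers, PIPES among them, can cripple an α-dioxygenase. Put one in the cocktail and it follows you to every pH, possibly biting harder at some than at others. You could lose ninety percent of your activity and see a sharp summit where there ought to be a plateau. Calling the summit one hundred percent will not restore the shape.

So make your buffers meet. Measure pH nine in Tris and again in glycine, with identical substrate and detergent, and check that the pH stays put. If the rates differ, the buffer is responsible, and you draw both points.

We do not know the mechanism, and we know about only a handful of these enzymes. Make that side-by-side comparison for any buffer you want to trust.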